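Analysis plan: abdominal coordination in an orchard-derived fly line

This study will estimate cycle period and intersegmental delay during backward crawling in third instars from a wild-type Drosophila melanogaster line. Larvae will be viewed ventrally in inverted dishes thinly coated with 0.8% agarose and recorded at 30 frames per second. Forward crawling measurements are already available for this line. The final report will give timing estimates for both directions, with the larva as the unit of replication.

A quick estimate from unstimulated larvae would mistake one or two isolated waves for a steady rhythm, and poking would add only transient responses. We will therefore tie a single dental floss filament around the thorax and leave it attached, which should elicit 3–10 backward waves per bout. Because tension and success rate are undocumented, we will first establish a tie that indents the body, spares the cuticle, and preserves peristalsis.

Recording will begin after 30 seconds of acclimatization and last 1–2 minutes. Eligible bouts must contain at least three waves and be straight, with careful screening for left-right asymmetry.

Distances between denticle bands will define A1–A7 lengths. The period will be 1/f, where f is the dominant frequency in A7. Each segment must show significant multitaper coherence with A7 at f. Its unwrapped phase in degrees, divided by 360f, will be regressed on segment number, and the absolute slope will be the intersegmental delay.

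Results will be labeled constriction-induced backward crawling. We will make no claims about thoracic movement, spontaneous speed, or natural reversal frequency.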